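When does an accurate total give a wrong answer?

Bacteria in a well form a bottom film and a ring at the air surface. Oxygen-free respiration can thicken mainly the film. If the ring is heavy, dissolving the stain from both together can hide that growth.

In yeast, averaging DNA packaging over a catalogue of unstable transcripts gives a mild dip at their ends. The dip belongs mainly to a minority, possibly misclassified stable transcripts, but the average makes it look like a weak trait of them all.

Each measurement spreads one component's behaviour across a mixture, shrinking it and losing its source.

**Exercise**

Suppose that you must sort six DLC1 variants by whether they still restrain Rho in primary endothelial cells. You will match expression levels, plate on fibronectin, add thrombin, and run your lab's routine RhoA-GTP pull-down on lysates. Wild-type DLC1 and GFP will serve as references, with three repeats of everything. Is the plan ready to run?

**Solution**

The extraction combines regions of the cell that need not respond alike, so unaffected regions can drown out an affected one. Basal-membrane Rho stands where the bottom film and the minority transcripts stood. The rest of the cell's Rho supplies the ring and the majority. Even wild-type DLC1 will resemble GFP, leaving functional variants indistinguishable from dead ones.

The plan therefore needs a different readout. In these cells, DLC1 can block thrombin-induced activation at the basal membrane without reducing total RhoA-GTP. A catalogue can be split after measurement, but here you must select the region while the cell is intact.

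Coexpress dT-2xrGBD, a sensor that moves to endogenous active Rho, and image by total internal reflection fluorescence (TIRF). Add catalytically dead DLC1 to the references. Divide each footprint's intensity 2 minutes after thrombin by its 3-minute baseline mean. Score variants as inhibitory if they flatten the rise as wild type does.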